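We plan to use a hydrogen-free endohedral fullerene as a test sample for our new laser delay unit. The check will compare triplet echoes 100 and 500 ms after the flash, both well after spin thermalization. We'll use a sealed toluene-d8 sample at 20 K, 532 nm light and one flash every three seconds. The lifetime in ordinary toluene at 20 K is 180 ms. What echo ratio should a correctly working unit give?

You are treating a slow molecular decay as a clock, with a calibration made in other surroundings. Such a clock runs at the combined rate of everything that drains the excited state. With so little drainage inside the molecule, its neighbours can noticeably affect the time it keeps.

Using 180 ms, you would predict a late echo that is 11% of the early one. But that lifetime includes a solvent contribution, probably from C–H vibrations, which is likely to be smaller in your tube. The late echo would look too strong, and you could conclude that a sound unit was delivering short delays.

Expect something nearer 18 to 20%. Changing only the glass from protonated to deuterated can stretch this sort of triplet's lifetime to around 240 ms, despite the absence of hydrogen in the fullerene. That estimate is too thinly supported to serve as a calibration, so measure the tube's own lifetime with delays verified on an oscilloscope. Cover at least 1.3 s and fit only the slow absorptive decay. Your target ratio is then exp(−400 ms/τ). Write the lifetime on the tube's label along with the temperature and “toluene-d8”.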